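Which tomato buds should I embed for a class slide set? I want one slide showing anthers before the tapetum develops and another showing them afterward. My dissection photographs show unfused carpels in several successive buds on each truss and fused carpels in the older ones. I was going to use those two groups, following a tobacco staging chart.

Several successive buds have unfused carpels, which suggests that this state lasts long enough to span different anther stages. Tobacco under short days gains its inner tapetum some two days before fusion, although the chart implies otherwise. Your "before" slide could likewise show a tapetum.

That interval may not hold for tomato, so cut a trial series. Score the carpels and each tapetal layer independently within every bud, measure the pistil in section, and plot the scores against length. Then embed class material from lengths clearly below and above tapetum formation.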